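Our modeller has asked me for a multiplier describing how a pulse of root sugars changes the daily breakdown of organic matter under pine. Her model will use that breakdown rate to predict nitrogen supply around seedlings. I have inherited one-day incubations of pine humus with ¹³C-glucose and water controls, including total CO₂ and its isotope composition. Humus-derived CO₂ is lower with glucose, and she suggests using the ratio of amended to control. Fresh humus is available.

I should measure gross nitrogen mineralisation alongside native respiration before giving her any multiplier. Microbes can live on added sugar while degrading humus for nitrogen, so respiration of humus can dip while ammonium production multiplies. Her ratio would then make the model cut nitrogen release just when it rises. Net ammonium change would not reveal the error, because uptake conceals production.

My plan is as follows.

1. I will set up gas jars and three sets of extraction jars for every treatment and replicate, all equally moist. Treatments will be water and several glucose doses across roughly 20–1,300 mg/kg.
2. I will pilot the top dose and shorten the interval if ammonium becomes too scarce to measure.
3. Gas jars will get ¹³C-glucose or water, with sampling at 4 and 24 hours. With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
4. Extraction jars will get the same treatments plus thoroughly mixed 99 atom% ¹⁵NH₄Cl at about 3 mg N/kg. More could weaken the response.
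5. At 0, 4 and 24 hours, I will shake 10 g with 50 mL of 1 M KCl for an hour and filter. After about three days of diffusion onto acid traps with MgO, I will measure ammonium-N per soil mass (M) and its ¹⁵N atom% excess (E).
6. The gross rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) if M holds steady. This assumes constant rates and no return of immobilised label, so I will compare intervals.

She will get each flux as amended minus control. If they agree, a shared direction is defensible. If they diverge, she needs separate carbon and nitrogen responses.

I will add that the evidence for decoupling is narrow, which is why we are checking our own humus. Extra ammonium might also reflect microbial turnover or selective use of nitrogen-rich compounds, and neither flux establishes long-term carbon storage.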